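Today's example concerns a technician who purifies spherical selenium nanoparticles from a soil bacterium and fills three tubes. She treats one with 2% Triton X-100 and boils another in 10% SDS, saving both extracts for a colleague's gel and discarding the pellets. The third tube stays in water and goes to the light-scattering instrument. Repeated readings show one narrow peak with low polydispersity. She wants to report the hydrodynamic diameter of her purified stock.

Can she simply average those readings? Recall when detergents complicate the answer. The trouble comes when you treat naturally capped particles and assume that a mild wash has left them as they were. Triton takes away less of the lipid-rich cap than boiling SDS, and yet it can clump the particles more. After SDS, size may stay about the same or increase as the cap comes off, and nobody knows why even one strain can do either. Laboratories disagree here, so with treated particles you would check for yourself, measuring composition and aggregation separately.

Now follow the tube that she actually measured. It stayed in water. The particles that met detergent were thrown away, so neither detergent could have affected her readings. Her particles are also spherical and narrowly distributed, which suits light scattering.

So yes, she goes ahead as usual. She averages the readings and reports the hydrodynamic diameter with its standard deviation, the polydispersity, the medium and the temperature. She needs no cap assays to answer her question.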